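A few nanolitres of manganese in mouse cortex can light up the brainstem on MRI within six hours. By the next day that signal has weakened, probably because the source runs dry while clearance continues, although some other regions are still brightening.

Small clots sent into a rat's brain are similarly fleeting. They plug vessels, then disappear within a day by an undetermined route, whereas some last a week in mice. In both examples, signals expire, and one site or species is a poor clock for another.

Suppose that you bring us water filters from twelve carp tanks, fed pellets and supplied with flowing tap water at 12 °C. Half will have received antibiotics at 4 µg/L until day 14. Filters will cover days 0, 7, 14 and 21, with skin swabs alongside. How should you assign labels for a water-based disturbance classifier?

Your series runs past the end of supply, when removal can undo a response. Stopping the dose corresponds to the manganese running out, and trusting skin to trusting mouse timings. Calling everything after day 0 disturbed would probably encourage false alarms.

Water can lose its shift within a week, probably through exchange, while skin retains one. Low doses can also need two weeks to show. We therefore advise sequencing day 14 first and testing each date against its own controls, using training tanks only. Label confirmed divergence disturbed, treat day 7 as uncertain, and mark day 21 as having no detectable disturbance unless excess divergence remains.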